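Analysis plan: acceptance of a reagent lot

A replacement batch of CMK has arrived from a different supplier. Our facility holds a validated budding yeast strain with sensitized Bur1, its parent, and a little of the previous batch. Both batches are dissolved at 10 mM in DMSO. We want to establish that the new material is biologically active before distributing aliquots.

Each batch will be tested at 10 µM in agar, beside 0.1% DMSO controls, by spotting dilute, density-matched cells. The new lot passes if, like the old, it suppresses only the sensitized strain over two to three days at 30°C. Broth growth could condemn active material, since cells there can begin recovering within about one cell cycle. Any liquid check will therefore measure substrate phosphorylation at 15 minutes or use redosing every 20–30 minutes. Reports from other laboratories are mixed, so we will first confirm this behavior with the old batch.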